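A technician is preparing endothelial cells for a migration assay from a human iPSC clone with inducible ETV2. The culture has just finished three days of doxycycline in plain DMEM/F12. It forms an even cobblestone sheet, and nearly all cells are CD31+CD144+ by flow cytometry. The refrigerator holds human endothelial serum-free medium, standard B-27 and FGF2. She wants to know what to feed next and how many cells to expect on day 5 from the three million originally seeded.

Most people would replate into the supplemented growth medium, and here that is correct.

To see why, write purity as P = E/(E + U), where E counts endothelial cells and U counts the rest. During induction, E starts near zero, so P depends on how many cells convert and which survive. That is when insulin or an unsuitable base medium can lower purity, and why ETV2 induction favors dense cultures in unsupplemented DMEM/F12.

Her culture has completed that stage. U is already small, and the remaining task is to multiply E. The insulin in B-27 is therefore no reason to withhold it.

She should replate on collagen IV at about 30,000 cells/cm² in the serum-free medium with 2% B-27 and 20 ng/mL FGF2. For N stem cells seeded and a net yield Y, the harvest is E = N × Y. With Y near four on day 5, she can plan on roughly twelve million.

Outcomes are not uniform across labs, so she should recount, restain and calculate her own Y as total cells × P/N.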